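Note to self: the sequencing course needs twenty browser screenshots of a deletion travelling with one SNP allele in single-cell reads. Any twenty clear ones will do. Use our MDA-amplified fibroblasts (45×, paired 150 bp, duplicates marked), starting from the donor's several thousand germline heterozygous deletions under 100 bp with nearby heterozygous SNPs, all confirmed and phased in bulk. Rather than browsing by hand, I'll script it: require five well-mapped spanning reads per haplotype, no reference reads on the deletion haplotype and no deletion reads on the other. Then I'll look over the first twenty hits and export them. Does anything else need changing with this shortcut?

Twenty examples from several thousand candidates requires a pass rate of about one percent or less, so the filter can afford to discard most loci. MDA amplifies unevenly and sometimes loses an allele altogether, which means that 45× average coverage will leave many sites without five spanning reads on each haplotype. Those sites simply fail. Dropout cannot produce a misleadingly clean picture of one haplotype, because both must be present.

Read length narrows the pool further. A read or pair must cover both the SNP and the deletion, and deletions approaching 100 bp will often be soft-clipped in 150 bp reads. Most germline deletions are only a few bases long, however, so plenty should align with a visible gap. The hits will favour short deletions close to their SNPs in evenly amplified, easily mapped sequence. That bias would matter for estimating phasing accuracy or dropout rates, as would excluding every site with a discordant read. Here nothing is being estimated, and any clear example serves the lesson.

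Amplification artefacts could be more serious if they created the pattern being taught. Polymerase slippage can generate false deletions, and chimeras can join alleles that were never on the same chromosome. But these variants and their phase are already confirmed in bulk, so the single-cell reads only have to display a known arrangement. An artefact affecting some reads would generally introduce a conflict and remove the locus. Likewise, marking duplicates does not make MDA reads independent copies of the original genome, but independence is unnecessary when the reads are not being used to establish the variant.

What remains is whether a passing site looks clear on screen. A repeat might make the gap untidy, or the linkage might lie across mates and be harder to see. Looking over the hits before export already catches such cases, and replacing one with the next hit takes moments.

Nothing else needs changing. Run the script as described, look over the first twenty hits and export them.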